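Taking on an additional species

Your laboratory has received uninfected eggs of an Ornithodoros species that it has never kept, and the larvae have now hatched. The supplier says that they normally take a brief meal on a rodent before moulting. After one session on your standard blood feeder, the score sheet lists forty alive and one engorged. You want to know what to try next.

Possible cause: The larvae may be too small to attach to the feeder's membrane. This appears to be the obstacle in O. tholozani, whose larvae will nevertheless survive and engorge when submerged in blood overnight. A quick meal on a host does not guarantee a quick meal through film, so repeating the session may achieve little.

Remedy: Pilot immersion on a small share of the hatch, since it may not transfer to your species. Borrow the O. tholozani settings by putting five larvae, 14–32 days from hatching, straight into 100 µL of heparinized bovine blood in a 1.5 mL tube. Incubate overnight at 35°C. Recover the larvae, clean them with three changes of phosphate-buffered saline and let them dry on tissue. Move each swollen larva to a separate ventilated tube.

Verification: Note the immersion time. Express feeding and deaths as fractions of all larvae immersed, and moulting as a fraction of those fed. Expand only when you have nymphs.

Exceptions: Immersion is unnecessary for species whose larvae take membranes well or moult without a meal.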